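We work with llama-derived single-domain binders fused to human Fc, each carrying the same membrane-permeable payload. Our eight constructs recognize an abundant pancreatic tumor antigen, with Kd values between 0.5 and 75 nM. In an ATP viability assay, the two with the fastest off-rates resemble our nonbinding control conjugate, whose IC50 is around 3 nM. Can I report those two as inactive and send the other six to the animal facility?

Calling them inactive would mistake an uninformative test for a failure, and might remove your best construct. Target occupancy is roughly C/(C + Kd). Taking the control's IC50 as C, a 75 nM binder occupies about 4% of its target, ignoring avidity, when nonspecific uptake or free payload has already halved viability. It has little room to show selectivity, however lenient your threshold. In animals, that same loose binding may let it travel beyond the cells lining vessels and avoid some target-mediated clearance.

Start by asking whether each construct internalizes and still binds cells specifically after conjugation. Titrate well above Kd, into the micromolar range for the weakest. Reject only those that fail these checks or are poor-quality conjugates. Keep the ATP assay, with nonbinding and antigen-negative controls, as a description of payload sensitivity and background. If you must trim the panel, retain varied affinities and epitopes.

Next, give tumor-bearing mice equimolar doses with matched drug loading, including the control conjugate to demonstrate target dependence. Reduce doses in roughly threefold steps until the groups diverge, and continue for six to seven weeks. High doses and early endpoints can both conceal which tumors will return.

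To test the mechanism, stain tumors for human IgG with an Fc-reactive reagent at 24–72 hours. Track circulating construct for three weeks or more, as the curves may coincide during week one.

Finally, select for durable control at low dose together with tolerability. An effective binder may still need a different payload to be safe.

This reasoning rests on a small amount of antibody data, with affinity confounded by epitope and format, so your animal comparison must establish whether it transfers. The benefit varies with payload and may vanish with sparse antigen, blood cancers or no bystander killing.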